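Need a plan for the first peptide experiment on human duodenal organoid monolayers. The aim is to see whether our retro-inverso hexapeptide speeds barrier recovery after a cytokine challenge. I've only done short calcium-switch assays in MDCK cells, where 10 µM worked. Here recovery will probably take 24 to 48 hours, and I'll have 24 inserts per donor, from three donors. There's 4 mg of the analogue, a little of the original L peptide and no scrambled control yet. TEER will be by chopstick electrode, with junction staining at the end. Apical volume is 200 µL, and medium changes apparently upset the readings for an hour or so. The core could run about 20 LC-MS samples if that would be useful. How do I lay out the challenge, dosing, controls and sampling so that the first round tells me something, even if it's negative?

I'd run three doses, starting after cytokine washout, with a positive control and exposure measurements to make a negative interpretable.

1. Pilot the challenge on spare inserts, ideally from each donor. Once TEER plateaus, try basolateral TNF-α plus IFN-γ at 1, 3 and 10 ng/mL each for 24 hours, extending if needed. Aim for a 30 to 50% drop without cell loss, and incomplete recovery a day later.
2. Per donor, allocate one cell-free blank, three unchallenged inserts and five challenged vehicle controls. Give three challenged inserts each the analogue at 1, 10 or 100 µM, L peptide at 10 µM, or a positive control. Tofacitinib, around 3 µM from the start of challenge, should show that the damage is preventable, though it doesn't validate faster repair. The scramble can wait for a hit.
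3. Dose apically at washout and 24 hours, with matched vehicle and medium changes. At roughly 700 Da, all three donors need under 0.5 mg. If the target might be basolateral, dose both sides, using about 2 mg.
4. Read TEER before challenge, before washout, and at 4, 8, 24, 32 and 48 hours, always before sampling or feeding. Keep the plate warm and the electrode position consistent.
5. Use LC-MS on the two 10 µM groups. For each donor, take 10 µL apically at 4 and 24 hours, plus a basolateral sample at 24 hours. With both dosing solutions, that makes 20. Quench and freeze in low-binding tubes. If the analogue has an uncapped terminal glycine, which has no D form, brush-border peptidases may trim it within hours. This may not hold in organoids, so check by moving four basolateral samples to a pilot insert, sampled apically at 0, 1, 4 and 24 hours, and add small top-ups if needed.
6. At 48 hours, measure LDH release and stain for ZO-1, occludin and nuclei.

Make the primary outcome the area under the recovery curve, using blank-subtracted TEER relative to each insert's baseline. Compare with vehicle within donors, counting n as three.

If the peptide disappeared, dose more often next time. If it persisted and the controls behaved, a large effect is unlikely by that route. If only the L peptide works, suspect the retro-inverso design.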